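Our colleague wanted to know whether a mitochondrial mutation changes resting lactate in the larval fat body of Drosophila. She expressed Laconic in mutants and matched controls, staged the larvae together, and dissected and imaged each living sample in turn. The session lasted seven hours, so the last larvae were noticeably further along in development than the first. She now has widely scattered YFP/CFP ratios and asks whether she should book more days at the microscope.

Relative differences in Laconic ratio can survive brief cold fixation, so she may be able to collect everything at one stage, avoiding the developmental drift of sequential live imaging. The evidence is limited to adult mushroom bodies, so fat body needs validation first. She should bathe fresh tissue in 40 mM lactate or PBS, fix for 30 minutes in ice-cold 4% paraformaldehyde, rinse, and mount identically. If lactate clearly lowers background-corrected YFP/CFP, she can dissect both genotypes in PBS, fix likewise, and compare one ratio per larva. Otherwise, she should continue imaging live.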